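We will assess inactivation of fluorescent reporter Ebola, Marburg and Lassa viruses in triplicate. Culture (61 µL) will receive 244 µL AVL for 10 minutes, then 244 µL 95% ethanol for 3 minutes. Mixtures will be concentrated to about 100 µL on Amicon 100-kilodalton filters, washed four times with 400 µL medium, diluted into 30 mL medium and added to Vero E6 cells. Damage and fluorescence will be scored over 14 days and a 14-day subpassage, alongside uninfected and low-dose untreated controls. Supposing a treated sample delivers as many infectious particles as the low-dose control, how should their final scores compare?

The comparison depends on whether anything accompanying the treated sample prevents an infectious particle from registering. The main candidates are guanidinium thiocyanate from AVL and ethanol, which could injure the cells, mimicking viral damage or suppressing fluorescence. Each wash dilutes these freely filtered molecules about fivefold, giving 625-fold over four washes, and the final dilution adds 300-fold. Roughly 2 M guanidinium therefore falls to around 10 µM, and about 42% ethanol to around 0.0002%. Even tenfold poorer clearance would leave both well below harmful levels.

The filter also retains large material, including denatured protein, inactivated virus and any carrier RNA in the AVL. This could conceivably compete with entry or provoke an antiviral response. However, material from just 61 µL of culture is dispersed in 30 mL, and Vero E6 cells cannot produce type I interferon. Interference would have to suppress spread through two 14-day periods to alter the endpoint, whereas a brief delay is the most that seems plausible.

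The membrane and plastic may also adsorb surviving virus. That affects how small a surviving amount the whole procedure can detect, but cannot alter this comparison, because the number of infectious particles delivered is stipulated to be equal.

The treated sample and low-dose control should therefore reach essentially the same final scores, with both showing reporter fluorescence and the cell damage typical of that virus, while uninfected wells remain negative. Provided the control dose reliably infects, the treated sample would be correctly scored as incompletely inactivated.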